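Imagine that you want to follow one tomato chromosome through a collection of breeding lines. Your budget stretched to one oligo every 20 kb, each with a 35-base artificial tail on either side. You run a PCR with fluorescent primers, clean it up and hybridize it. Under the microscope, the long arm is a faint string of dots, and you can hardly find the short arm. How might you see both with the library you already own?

Most of you would buy two fluorescent secondary oligos, one for each tail. You would avoid their complements, because surely those would just stick to them in the tube.

But draw the PCR product. One strand has tails A and B, while its partner has their reverse complements. The denatured chromosome accepts both strands, so there are four kinds of tail waiting, and you have served only two. Count one dye from the primer and two for each occupied tail. Two secondaries allow three dyes per strand, and four allow five. Those are ceilings, and some pairing in the tube can happen, but you should still expect brighter painting with four.

So order all four as 33-mers, dropping the two bases beside the genomic sequence, with your primer's dye at each end. Premix them at 10 µM. Put about a microlitre each of premix and probe into 18–20 µL of hybridization mix in total, denature, and incubate on the denatured slide overnight at 37°C.

This has had little testing across species, so photograph zero, two and four secondaries at the same exposure, and watch that short arm.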